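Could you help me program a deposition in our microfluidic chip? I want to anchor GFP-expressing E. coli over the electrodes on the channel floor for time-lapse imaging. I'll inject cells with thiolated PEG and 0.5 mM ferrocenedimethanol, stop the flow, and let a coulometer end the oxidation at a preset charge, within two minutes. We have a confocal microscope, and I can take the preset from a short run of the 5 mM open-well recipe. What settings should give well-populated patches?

The natural first move is to copy the preset and let the dilute mixture take longer to reach it. Expect very few trapped bacteria that way. At 0.5 mM, current flows throughout a run of that length with barely any growth of the cell-laden layer. Even 2 mM traps weakly, whereas 5 mM traps well.

Start your chip at 5 mM. Since a channel differs from an open well, measure the thickness you get there. Hold the interval between stopping the flow and applying the potential constant, because settling changes the catch considerably.

If you still want less mediator, fill a second channel with the same culture at that concentration and deposit to the same charge on an equal-sized electrode. In both mixtures, have 0.1% of the PEG carry a red label. Flush, take confocal stacks, and compare gel height and GFP signal.

Keep the lower concentration only if both agree. If its patches are sparse, don't rely on extra minutes or voltage. Raise the mediator, and then use time to set the height.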